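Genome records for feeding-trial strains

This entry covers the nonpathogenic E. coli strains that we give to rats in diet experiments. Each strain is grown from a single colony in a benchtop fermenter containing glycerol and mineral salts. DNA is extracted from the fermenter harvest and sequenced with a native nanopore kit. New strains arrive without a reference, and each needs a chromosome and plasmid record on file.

1. Confirm the DNA source on the sample sheet, because it determines which reads can be trusted. In libraries dominated by rat tissue, unaligned reads include host repeats that can assemble as false plasmids, so reads should also be selected for Dam adenine methylation. Fermenter harvest has never been inside an animal, so use the standard workflow below.
2. Trim adapters and drop low-quality reads, since both interfere with overlaps. Apply no methylation filter, which would add nothing here and could remove plasmids with few Dam sites.
3. Calculate coverage as total retained bases over expected genome length. This is a fair estimate because the reads come from one organism.
4. Assemble and polish with the usual long-read tools. Keep the shorter reads available, as small plasmids may be represented only among them.
5. Map the reads back and view the assembly graph. Steady coverage along each contig and reads crossing its ends support a closed molecule.
6. File the contigs with their depths and the software versions, so that later batches can be compared with this one.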